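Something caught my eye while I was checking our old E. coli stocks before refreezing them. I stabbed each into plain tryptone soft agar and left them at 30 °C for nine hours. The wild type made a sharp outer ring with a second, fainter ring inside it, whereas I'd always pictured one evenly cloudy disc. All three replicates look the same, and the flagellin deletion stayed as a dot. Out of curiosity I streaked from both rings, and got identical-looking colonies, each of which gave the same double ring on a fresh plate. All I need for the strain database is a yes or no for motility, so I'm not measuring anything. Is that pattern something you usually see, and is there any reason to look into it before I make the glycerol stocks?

Yes, that is the normal pattern for motile, chemotactic E. coli in tryptone soft agar, and there is nothing to look into. The cells consume amino acids and follow the gradients they create, with the outer ring chasing serine and the inner one chasing aspartate. Both rings come from the same population, which is why colonies from either gave you the double ring again.

Record the wild type as motile and the flagellin deletion as non-motile, and make your glycerol stocks. Just grow them from the original stocks or their ordinary streak plates, since picking from the rings can select for faster-spreading variants.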